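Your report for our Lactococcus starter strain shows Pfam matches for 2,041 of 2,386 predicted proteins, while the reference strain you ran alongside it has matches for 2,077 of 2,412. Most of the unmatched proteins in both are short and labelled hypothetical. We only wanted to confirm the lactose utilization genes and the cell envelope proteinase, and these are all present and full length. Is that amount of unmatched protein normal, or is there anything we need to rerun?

That amount is normal, and nothing needs rerunning. Your strain has Pfam matches for 85.5% of its proteins and the reference for 86.1%, leaving 345 and 335 unmatched. Short hypothetical proteins are just what you would expect in that remainder, since they include poorly characterized small proteins, phage and plasmid proteins, and some spurious gene predictions.

With the lactose utilization genes and the cell envelope proteinase present and full length, you have the confirmation you wanted. The unmatched proteins have no bearing on it.

In dairy lactococci, both traits are usually carried on plasmids and can be lost during repeated subculture, so keep an early glycerol stock at minus 80 degrees and start working cultures from that. If you ever want to confirm activity, a 1% inoculum in sterile 10% reconstituted skim milk should normally clot it overnight at 30 degrees.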